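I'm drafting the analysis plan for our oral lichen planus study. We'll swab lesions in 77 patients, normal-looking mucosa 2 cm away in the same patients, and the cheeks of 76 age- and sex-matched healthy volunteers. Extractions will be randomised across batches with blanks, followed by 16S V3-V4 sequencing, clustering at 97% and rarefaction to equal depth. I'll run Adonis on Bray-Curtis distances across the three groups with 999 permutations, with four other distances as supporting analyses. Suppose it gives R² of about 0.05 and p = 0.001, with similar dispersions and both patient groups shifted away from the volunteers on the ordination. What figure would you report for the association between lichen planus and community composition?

The 230 samples come from 153 people, so free permutation treats related swabs as independent. The question is whether that could create the result. An R² of 0.05 across three groups corresponds to a pseudo-F of about 6, against a null expectation near 1. Even if each patient's two swabs were identical, the variance of the patient-versus-volunteer contrast would be understated by only about a third of its assumed value, while pairing makes the within-patient contrast conservative. That is far too little to explain the signal.

The three-group R² also includes differences between lesions and adjacent mucosa, which could in principle drive the test without lesions differing from healthy cheeks. Here, however, both patient groups lie away from the volunteers, and similar dispersions argue against unequal spread as the cause. Chance contributes some R² as well, but only about 2/229, or 0.009, leaving an adjusted value near 0.04.

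The figure to report is R² ≈ 0.05: sample group accounts for about 5% of Bray-Curtis variation, a modest but clear association between lichen planus and community composition. Label it as the three-group figure, and note that p = 0.001 is the smallest value available from 999 permutations. For specific contrasts, compare each patient site with the volunteers separately, and compare lesions with adjacent mucosa using permutations within patients. These will give p-values that respect the pairing and are unlikely to overturn the conclusion.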